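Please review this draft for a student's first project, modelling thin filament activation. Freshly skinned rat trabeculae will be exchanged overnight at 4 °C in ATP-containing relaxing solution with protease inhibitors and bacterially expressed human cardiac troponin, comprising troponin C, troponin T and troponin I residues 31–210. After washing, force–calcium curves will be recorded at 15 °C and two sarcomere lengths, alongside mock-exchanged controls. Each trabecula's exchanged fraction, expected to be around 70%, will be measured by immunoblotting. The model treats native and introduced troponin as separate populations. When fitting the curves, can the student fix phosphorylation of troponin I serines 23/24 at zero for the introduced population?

The usual reason for assigning zero phosphorylation to recombinant troponin is that bacteria do not phosphorylate these sites. On its own, that describes only the protein going into the bath. Skinned trabeculae can retain some kinase activity, your solution contains ATP, and protease inhibitors do not block kinases. Even if cooling to 4 °C slowed the reaction tenfold or more, an overnight incubation could equal tens of minutes or longer at body temperature, so full-length troponin I could plausibly acquire phosphate.

Your construct, however, begins at residue 31. Serines 23 and 24 are absent, so no amount of kinase activity can phosphorylate them. Whether the numbering includes the initiating methionine shifts the positions by only one residue and leaves both well inside the deleted segment.

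The roughly 30% of troponin that remains native does carry the equivalent serines, and their phosphorylation may drift overnight. That fraction is large enough to influence calcium sensitivity and its length dependence, but the model assigns it to a separate population. Variation in exchange is also accounted for, since you measure it in each trabecula, and the deletion removes about 3 kDa, enough to resolve the two forms on a blot. Neither issue puts phosphate on the introduced protein.

What remains is the meaning of zero within the model. The unphosphorylated N-terminal extension interacts with troponin C and supports higher calcium sensitivity, and removing it tends to resemble phosphorylating it. With about 70% of the troponin truncated, forcing that population to behave like unphosphorylated full-length protein could distort the other fitted parameters.

The student can therefore fix serine 23/24 phosphorylation at zero for the introduced population with no risk of that value being wrong. Just let that population have its own calcium-regulation parameters rather than inheriting those of unphosphorylated native troponin.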